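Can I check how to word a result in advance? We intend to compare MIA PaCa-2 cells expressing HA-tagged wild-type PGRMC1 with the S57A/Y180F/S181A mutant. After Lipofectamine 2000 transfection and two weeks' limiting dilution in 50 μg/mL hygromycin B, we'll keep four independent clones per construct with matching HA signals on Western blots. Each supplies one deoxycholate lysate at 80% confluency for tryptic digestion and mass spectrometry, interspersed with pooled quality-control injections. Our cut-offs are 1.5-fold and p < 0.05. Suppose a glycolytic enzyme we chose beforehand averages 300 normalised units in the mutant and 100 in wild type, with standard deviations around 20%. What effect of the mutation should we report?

Your comparison sets a 200-unit difference against standard deviations of about 20 units in wild type and 60 in the mutant. With four clones each, the standard error of the difference is about 32 units, so the effect is roughly six standard errors. Choosing the enzyme beforehand also means this test needs no proteome-wide correction.

The main alternative is that integration sites or inherited clonal quirks produced the difference. These can certainly shift glycolytic enzymes, but your clones are independent, so that variation is already included in the 20% scatter. It would have to line up with construct across eight clones to create a threefold gap, which is unlikely. A single exceptional clone would have given a much larger standard deviation.

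I also considered whether two weeks in 50 μg/mL hygromycin, a fairly mild selection, might leave non-expressing cells. Matching HA signals show that the retained cultures carry comparable amounts of tagged protein, and some admixture would tend to shrink a construct effect. As for the measurement, detector saturation would likewise compress the ratio, while drift would need to approach threefold and track the groups, which your pooled injections would reveal.

You can report a threefold increase that passes both cut-offs. I would write: “Enzyme X was 3.0-fold more abundant in MIA PaCa-2 clones expressing PGRMC1 S57A/Y180F/S181A than in clones expressing comparable levels of wild-type PGRMC1 (300 ± 60 versus 100 ± 20 normalised units, mean ± SD, four independent clones per construct).” Your figures imply a rough 95% confidence interval of 2.1- to 4.2-fold and p < 0.01, which you should replace with values calculated from the log abundances. The effect belongs to the three substitutions together and concerns enzyme abundance, since glycolytic flux was not measured.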